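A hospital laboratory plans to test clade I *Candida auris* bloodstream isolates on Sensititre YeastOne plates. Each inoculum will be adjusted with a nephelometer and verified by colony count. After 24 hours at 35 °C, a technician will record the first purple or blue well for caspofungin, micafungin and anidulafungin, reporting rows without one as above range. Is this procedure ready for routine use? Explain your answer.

Model answer: An overly heavy inoculum is the obvious concern, but density is both adjusted and verified here.

The weaker point is that the procedure asks whether cells multiply while measuring something else that they do. Cells that have largely stopped dividing can remain chemically active, so a signal of activity may persist under a treatment that is working.

Here the signal is a dye that metabolism turns pink. Wild-type *C. auris*, particularly from clade I, can turn every caspofungin well pink even though its growth is inhibited. The technician would report an MIC above 8 mg/L, and a patient might be denied a useful drug. True *FKS1* mutants also give all-pink rows, so color cannot tell the two apart.

The procedure therefore needs amending. Where the caspofungin row changes color, take the first purple or blue well and ignore pink wells above it. Where it is pink throughout, inspect the well bottoms with a magnifying mirror. Record the lowest concentration with about 50% less growth than the drug-free control, and note the endpoint used. Report an off-scale MIC only if no well shows that reduction. Since this reading is subjective and off-label, validate it first with sequenced mutants and wild types.

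Continue reading micafungin and anidulafungin by color, and send any isolate above 0.25 mg/L with either drug for *FKS1* sequencing or confirmatory testing.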